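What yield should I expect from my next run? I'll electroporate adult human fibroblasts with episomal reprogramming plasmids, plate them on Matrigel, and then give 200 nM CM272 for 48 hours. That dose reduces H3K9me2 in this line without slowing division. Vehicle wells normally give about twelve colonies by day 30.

The drug's narrow dose window is the common worry, but your cells divide normally at this concentration.

You are adding something that activates antiviral genes while the cells still depend on foreign nucleic acid. That can be ruinous when the vector must replicate as RNA, and it probably explains why CM272 after Sendai transduction can yield no colonies. Your plasmids are DNA, transcribed in the nucleus, so there is no RNA replication to interrupt, and CM272 is known to help this method.

Expect roughly two and a half to four times your vehicle yield, or about thirty to fifty colonies per well, though donors vary. They won't appear any sooner. Treat after transfection as planned, and around day 30 compare colonies per cell seeded with vehicle wells from the same donor.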